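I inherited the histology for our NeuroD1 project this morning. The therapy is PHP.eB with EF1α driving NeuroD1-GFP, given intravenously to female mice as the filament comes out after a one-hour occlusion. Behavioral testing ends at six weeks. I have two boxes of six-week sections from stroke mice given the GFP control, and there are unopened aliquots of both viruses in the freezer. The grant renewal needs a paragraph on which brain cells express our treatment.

It's tempting to count the boxes, but none of those mice received NeuroD1. I'd be assuming that cargo has no say in where expression appears. This capsid gets in through the vessel lining, stroke changes that lining, and a transcription factor may change it again. The control can light up infarct vessels for weeks while the therapy shows mainly in neurons. At one week, I could overstate the endothelial share by something like fiftyfold.

So above all I need new stroke mice given the real construct, with our exact dose, route and timing. I'll run control virus in stroke and healthy mice beside them. If NeuroD1 changes cell identity, markers won't reveal what a cell used to be, so I also need independent lineage tracing.

Six weeks alone would hide any passing expression in endothelium or astrocytes. I'll add harvests on days 3 and 7.

My panels will combine GFP with NeuroD1, CD31, NeuN, GFAP, Iba1 and Olig2. I want Ly6A too, as the capsid's receptor, although a change there wouldn't prove a mechanism.

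I'll outline core, peri-infarct and contralateral regions and count each separately. If treatment spares tissue, percentages could move for that reason alone, so I'll record cells per square millimeter too.

Someone will want sorted cells next. Mice per pool will be the required cells divided by the product of green cells recovered per mouse and target fraction, worked out for each virus. I'll pencil in 1% for day-7 NeuroD1 endothelium, but that figure has little behind it and needs checking by cytometry. Gating on CD31 whatever the GFP signal may be wiser. Comparing all green cells across viruses would largely compare cell types.

Before writing that any population lacks the therapy, I'll test it for cargo RNA and vector genomes. Counts alone can't separate altered crossing, silencing, dim expression and cell loss. I'm booking surgery today.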